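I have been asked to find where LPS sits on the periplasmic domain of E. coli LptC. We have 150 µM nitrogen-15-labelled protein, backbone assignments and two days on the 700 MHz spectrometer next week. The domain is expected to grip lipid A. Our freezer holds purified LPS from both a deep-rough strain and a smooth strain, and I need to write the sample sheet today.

The natural first choice is the rough material, since it is compact and retains lipid A. But it may disperse too poorly to show binding, even with detergent. I will use smooth LPS, whose O-antigen helps keep it accessible in water. I'll begin at 0.1 mg/mL and compare peak heights with the LPS-free spectrum at every addition, since some proteins lose entire domains' signals around 0.2–0.5 mg/mL, probably on micelles. If mine survive, I'll go to about 0.8 mg/mL and map what should be small shifts, without expecting a plateau.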